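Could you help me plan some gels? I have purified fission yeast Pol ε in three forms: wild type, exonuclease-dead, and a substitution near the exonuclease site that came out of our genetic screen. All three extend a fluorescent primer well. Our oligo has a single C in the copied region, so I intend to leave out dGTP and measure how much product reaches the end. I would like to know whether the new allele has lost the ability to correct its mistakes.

Order three more templates first, with a single A, G or T as the stall site. With dGTP absent and the other nucleotides at 200 µM, wild-type human Pol ε crosses C about as readily as exonuclease-dead enzyme, mostly by inserting A. If yours does likewise, a defective allele could look normal. The evidence is limited, laboratories disagree, and yeast may differ, so let your controls decide.

1. Match the three preparations by polymerase activity with all four dNTPs.
2. Pilot wild type and exonuclease-dead enzyme on all four templates. Withhold dTTP for A, dCTP for G, dATP for T and dGTP for C.
3. Supply each remaining dNTP at 200 µM. At roughly 5–35 µM, the gap between controls can vanish at every base.
4. Use a several-hundredfold excess of primer-template, so that a departing enzyme seldom finds a stalled product again.
5. Incubate at 37 °C, quench a sample each minute for four minutes, and run a denaturing gel.
6. Compute 100 × full-length / (full-length + stalled), ignoring unused primer. Average the time points if products accumulate, primer stays plentiful and the percentage is level. If it climbs, cut the enzyme or time.
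7. Test your allele on the A, G and T templates that separate the controls. Bypass approaching the exonuclease-dead value supports a proofreading defect.

If wild type reads through heavily, test its excision of a mismatched primer without dNTPs, and repeat with independent nucleotide and template batches. Then extend a biotinylated primer, capture it on streptavidin, digest leftover single strands with exonuclease VII, heat off the template, and sequence alongside a four-dNTP control. G opposite C points to stray dGTP or template carryover. A supports misincorporation, although deaminated template also gives A.

Report the outcome as a ranking under forced conditions. Mutation rates in the yeast need their own measurement.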